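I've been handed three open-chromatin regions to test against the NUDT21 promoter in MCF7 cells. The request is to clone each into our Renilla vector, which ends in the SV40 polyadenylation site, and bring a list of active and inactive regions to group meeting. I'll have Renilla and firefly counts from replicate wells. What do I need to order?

I need a second 3′ end, or I can't trust the inactive column. With this promoter in these cells, an enhancer can increase output through a weak proximal polyadenylation site while doing nothing for an SV40 reporter, or even lowering it. More efficient processing at the weak site is probably responsible, although luminescence won't establish that.

So I'll order NUDT21's proximal site with about 100 bp around it and swap out the whole SV40 site. Each region then gets four constructs: present or absent, with either ending. I'll transfect equimolar DNA in 24-well plates, at 400 ng for a 5,000 bp plasmid plus 100 ng firefly, and read at 24 hours.

My table will show both firefly-normalized fold changes and the proximal one divided by the SV40 one. A responsive combination should give roughly two to five. A ratio indistinguishable from one means SV40 was sufficient here.

I also need guides to perturb the regions in the genome, so I can measure isoforms and total mRNA before and after activation. Until that's done, I'll list reporter negatives as pending.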